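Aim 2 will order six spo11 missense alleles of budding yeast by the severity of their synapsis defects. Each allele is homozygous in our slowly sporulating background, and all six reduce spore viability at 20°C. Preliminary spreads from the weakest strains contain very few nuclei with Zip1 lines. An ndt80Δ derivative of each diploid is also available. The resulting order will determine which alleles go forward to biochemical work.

The ranking will use only NDT80 diploids, harvested at each strain's prophase peak as determined by a 20°C pilot. We will score at least 100 Red1-positive nuclei per sample and report the fraction with two or more Zip1 lines, plus the share of those that are fully synapsed. Sparse samples will require additional slides.

The ndt80Δ derivatives are excluded because prolonged arrest lets some severe alleles form synaptonemal complex in nearly every nucleus while scarcely helping others. Even identical arrest could therefore reorder the series. Red1 selection matches stages without lengthening prophase.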